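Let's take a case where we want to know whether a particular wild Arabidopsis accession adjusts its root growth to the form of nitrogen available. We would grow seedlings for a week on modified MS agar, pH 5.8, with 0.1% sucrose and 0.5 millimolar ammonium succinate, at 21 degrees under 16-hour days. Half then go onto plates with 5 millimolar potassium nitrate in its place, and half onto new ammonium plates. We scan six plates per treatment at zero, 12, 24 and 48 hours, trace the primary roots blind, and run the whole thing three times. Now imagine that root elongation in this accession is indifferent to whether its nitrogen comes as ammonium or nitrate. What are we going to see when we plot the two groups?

We can put time on the horizontal axis and root length gained since transfer on the vertical. Both groups start at zero with the same week of growth behind them. If nitrogen form doesn't matter, the lines can only separate because something else differs between the plates.

One candidate is the shock of moving. Lifting a seedling can briefly slow its root, but we move both groups onto fresh agar, so they share that effect. The nitrate group does also meet a new solute mixture. Five millimolar potassium nitrate contributes about 10 milliosmoles per litre, replacing roughly 1.5 from ammonium succinate, which makes a step of around 0.02 megapascals. We would generally need several times that, or more, to slow elongation appreciably over two days. Five millimolar potassium is an ordinary nutrient concentration, and starting pH, sucrose, light and temperature all match.

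We should also notice that the swap changes the supply of nutrients, taking nitrogen from about 1 to 5 millimolar and removing a little succinate. That would matter if the ammonium seedlings ran short of nitrogen, or if the roots depended on succinate for carbon. But these are tiny seedlings on fresh plates for only 48 hours, with long days and sucrose available, so neither is likely to open much of a gap.

We should therefore see two rising curves lying essentially on top of each other at 12, 24 and 48 hours. Both may show a short lag after transfer and steepen a little as the seedlings age. Their elongation rates should agree within ordinary scatter, with no consistent separation across the three runs.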